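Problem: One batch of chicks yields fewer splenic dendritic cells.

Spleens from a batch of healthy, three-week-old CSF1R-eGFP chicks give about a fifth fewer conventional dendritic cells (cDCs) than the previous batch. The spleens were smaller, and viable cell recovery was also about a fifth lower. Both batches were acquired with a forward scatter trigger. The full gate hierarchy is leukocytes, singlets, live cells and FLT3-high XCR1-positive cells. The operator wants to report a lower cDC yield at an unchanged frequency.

Assessment: That reading is correct. A false shortfall of about this size arises in reporter birds when cells must be eGFP-positive to be recorded or gated. Roughly a fifth of splenic cDCs show little or no reporter signal despite normal surface CSF1R, so such a requirement removes them.

Here, acquisition was triggered on scatter and none of the gates uses eGFP. Reporter-negative cDCs were therefore counted along with the others in both batches, and the similar size of the drop is a coincidence. The lower cell recovery accounts for it.

Action: Calculate the result in the ordinary way for each chick.

cDC yield = (FLT3-high XCR1-positive events ÷ live singlet events) × viable cells recovered from that spleen.

Report the frequency, viable recovery and cDC yield together, with the variation between birds, so that readers can see that fewer cells were recovered while the cDC share stayed the same. Keep the existing gates. Do not adjust the numbers upwards for reporter-negative cells, because that would count them twice.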